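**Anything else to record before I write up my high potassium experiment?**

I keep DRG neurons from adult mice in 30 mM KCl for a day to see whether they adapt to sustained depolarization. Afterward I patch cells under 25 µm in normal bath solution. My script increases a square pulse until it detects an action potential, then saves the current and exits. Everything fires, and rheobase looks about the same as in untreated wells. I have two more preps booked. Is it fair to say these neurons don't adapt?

**Best answer:** Not yet, because your script tests the response most likely to survive. A cell with less sodium current can often manage one spike when the stimulus arrives faster than its channels inactivate. People avoid ramps because they cause inactivation, but that sensitivity is probably just what you need here.

Use both waveforms in every cell, holding at −60 mV and finishing within an hour of KCl removal. Start with ramps fixed at 1 s, increasing the endpoint 10 pA at a time until you get consistent spikes or reach 1 nA. Most untreated cells should respond before then. Next, find rheobase with 1 s steps in 10 pA increments, but let the script continue to double, triple and quadruple it. Look for a shift from trains to single spikes.

Above all, keep the cells that ignore ramps yet fire to steps. Enter their ramp rheobase as censored at 1 nA, compare groups with and without them, and run Fisher's exact test on responders versus nonresponders.

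If a difference emerges, check whether it reverses after 24 hours in normal medium, against controls cultured equally long.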